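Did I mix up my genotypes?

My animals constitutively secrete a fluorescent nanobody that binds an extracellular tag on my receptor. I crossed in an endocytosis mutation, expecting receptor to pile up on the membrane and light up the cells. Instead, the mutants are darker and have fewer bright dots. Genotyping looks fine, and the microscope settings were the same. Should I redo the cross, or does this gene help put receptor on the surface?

Best answer: Keep the cross, because an uptake defect can look exactly like this. Your nanobody marks receptor that is on the surface or has ever been there. With no washout, labeled receptor keeps flowing inward, and the internal pool can outshine the membrane despite acidity and proteases. Cut off that flow and you lose the larger source of light.

Start by finding out where your wild-type signal resides. Sum the fluorescence in dots and compare it with the diffuse signal. Photobleach both pools using a directly tagged receptor: surface receptor recovers by lateral diffusion, while isolated vesicles recover poorly. Surface clusters can be immobile too, so check overlap with AP-2 and Rab7.

Next, try an acute block, such as temperature-sensitive dynamin, with identically heated controls. Disappearing dots support an endocytic origin. Persistent dots do not exclude one, so verify the block and try another perturbation. Also check receptor expression and nanobody secretion.

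Evidence that internal signal dominates is thin across receptors, so measure yours. A reporter that sits mostly on the membrane may indeed brighten.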